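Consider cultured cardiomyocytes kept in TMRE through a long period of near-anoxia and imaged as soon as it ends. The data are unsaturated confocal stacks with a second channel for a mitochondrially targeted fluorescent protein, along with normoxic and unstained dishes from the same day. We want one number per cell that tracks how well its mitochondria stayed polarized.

Begin with the sources of light in a pixel. There is background, B, and there is dye accumulated in response to membrane potential, S. If these were the only sources, the mitochondrial mean minus B would estimate S.

Hypoxia can add a third. In C. elegans muscle, including wild type, it produces mitochondrial protein aggregates that TMRE stains as puncta. Whether this staining depends on potential is unknown. The evidence comes from worms, so inspect the cardiomyocytes and omit exclusion if they lack puncta.

Let puncta cover a fraction f of the mask at brightness rS. The background-subtracted mean is then

M = (1 − f)S + frS = S[1 + f(r − 1)].

For illustration, f = 0.125 and r = 3 give M = 1.25S. A cell whose S has fallen to 80% of control would look unchanged. Dividing by controls cannot cancel the factor, because their f is near zero. Brightness thresholds and maximum projections favor puncta and raise f further.

Recovering S therefore requires bringing f toward zero, which leads to this procedure.

1. Subtract B, measured in unstained cells, from individual in-focus slices.
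2. Segment permissively on the protein marker, so that mitochondria with low S remain.
3. Find compact spots brighter than their adjoining mitochondrion. Calibrate size, roundness and contrast against blinded hand annotations, then hold them constant across groups.
4. Because light spreads, dilate the spots by about one optical resolution width before deleting them from the mask.
5. Estimate S as the median remaining intensity, which resists missed spots, and divide by the same-day normoxic value.
6. Report puncta per field and excluded area fraction as separate outcomes.

The real bias has not been measured, so compare the group difference with and without deletion and across detector settings. Use an aggregate reporter to check that you are not deleting polarized fragments, and confirm that FCCP collapses S.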